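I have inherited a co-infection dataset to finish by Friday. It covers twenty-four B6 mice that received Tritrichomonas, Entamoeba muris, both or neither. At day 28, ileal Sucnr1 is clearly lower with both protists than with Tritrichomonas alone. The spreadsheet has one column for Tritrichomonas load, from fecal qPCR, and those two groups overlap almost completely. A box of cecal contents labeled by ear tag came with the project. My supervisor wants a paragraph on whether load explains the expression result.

That column only tells me about shedding. Cecal burden could have dropped underneath it, and cecal burden is what tuft transcripts follow. I will run ribosomal DNA qPCR on the box before suggesting suppression. Measuring succinate would not settle this, as it can stay high anyway.

Then I will fit Sucnr1 against cecal copies, group and sex. Lower copies on a common line would let me write "associated with lower cecal burden." If Friday comes first, I will report lower expression despite similar shedding, with reduced cecal burden as the leading untested explanation.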